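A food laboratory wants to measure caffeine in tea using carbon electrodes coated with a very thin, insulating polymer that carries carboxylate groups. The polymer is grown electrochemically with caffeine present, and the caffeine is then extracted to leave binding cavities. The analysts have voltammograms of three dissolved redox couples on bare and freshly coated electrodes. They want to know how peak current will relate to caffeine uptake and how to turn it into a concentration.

The choice of readout follows from what limits the current.

1. A probe must diffuse to the electrode and exchange electrons through the coating. As a rough model, treat these as resistances in series. Then I = K/(D + F), where K is a constant, D represents the bare electrode's limitations and F is the film's hindrance of that probe.
2. Without a film, F = 0, so I_bare = K/D.
3. After polymerization, F can be enormous for every probe. All currents approach zero, which gives no basis for choosing among them.
4. Extraction opens pores and may remove about half the thickness. Hindrance falls to F₀, giving I₀ = K/(D + F₀).
5. Suppose rebinding raises that hindrance by a fraction b. Then I = K/(D + F₀ + bF₀).
6. The fractional drop is therefore S = (I₀ − I)/I₀ = bF₀/(D + F₀ + bF₀).
7. As F₀ becomes negligible beside D, S approaches zero even though caffeine binds. The extracted film must still hinder the probe, while leaving a measurable peak.

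This is why the largest baseline can give the poorest sensor. Ferrocenedimethanol and hexaammineruthenium may barely be slowed by a thin, extracted anionic film, whereas ferricyanide remains hindered. Charge repulsion and differences in electron transfer distance are both plausible causes, and they have not been separated.

Begin with 10 mM ferricyanide in phosphate buffer at pH 7.4, and confirm that extraction restores only part of the bare current. Rinse, incubate in stirred, probe-free sample until the response levels off, rinse identically and read again. Plot S against log concentration using a fresh film for each point, and read unknowns from that curve. Calibrate non-imprinted films too, since much of S may be nonspecific.

The ranking rests on a single polymer and template. Check it by following each probe through the bare, coated, extracted and rebound stages, keeping the one with a large S and the best margin over the control.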